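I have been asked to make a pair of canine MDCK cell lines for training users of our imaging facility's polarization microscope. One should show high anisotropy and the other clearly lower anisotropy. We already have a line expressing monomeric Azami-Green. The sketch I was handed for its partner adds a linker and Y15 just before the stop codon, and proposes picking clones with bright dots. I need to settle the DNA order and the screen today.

I should change the order, because Y15 may barely assemble when nothing follows it. I'll use Y15, glycine linker, Azami-Green, with Azami-Green, linker, Y15, HA as my backup. That preference hasn't been tested widely, so I'll run both beside the sketched version at equal expression.

Picking dots would also throw away useful clones. Dots seem to require a cargo that associates with itself, and my monomer could cluster while looking perfectly smooth. I'll select clones whose anisotropy falls well below that of our existing line.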